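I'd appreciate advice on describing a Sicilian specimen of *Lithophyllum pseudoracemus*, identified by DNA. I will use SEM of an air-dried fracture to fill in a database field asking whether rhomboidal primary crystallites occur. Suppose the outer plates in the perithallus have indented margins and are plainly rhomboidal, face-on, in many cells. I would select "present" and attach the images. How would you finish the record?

I would finish it just as you propose. The danger with Mediterranean *L. pseudoracemus* and *L. racemus* is overlooking plates. Crystallites that are regular in the hypothallus can be hard to recognise in the perithallus and often the epithallus. Experience of this differs among labs, so if you could make out no rhomboids, I would have you check the tissues against each other in your material and try the hypothallus before selecting "absent".

Your plates, though, would be plainly rhomboidal in cell after cell. They have been recognised, and notched edges don't undo that. Finding neater ones in the basal tissue would give the same answer.

Choose representative face-on views from several cells, showing the outer layer parallel to the membrane, and include scale bars. Name the perithallus as their source, so that others can compare like with like. Mention the indentations without attributing them to recrystallization or preparation, since shape alone doesn't reveal a cause. Let the DNA carry the species name. Then select "present" and submit the record.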